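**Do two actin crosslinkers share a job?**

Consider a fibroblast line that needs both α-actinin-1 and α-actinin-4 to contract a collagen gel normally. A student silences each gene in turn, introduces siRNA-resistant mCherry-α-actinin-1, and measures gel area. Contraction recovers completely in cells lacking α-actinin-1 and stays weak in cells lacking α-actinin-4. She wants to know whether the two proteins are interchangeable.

The usual approach treats recovery from the matching knockdown as proof that the construct works, then attributes its other failure to biology. The flaw is that the two rescues may make different demands. A fusion with weakened activity or obstructed binding can meet the first completely and miss the second, although the native protein would meet both.

Before claiming distinct functions, repeat the failed rescue without the tag.

1. Express each siRNA-resistant paralog untagged, marking cells with separately produced mCherry.
2. Give each knockdown empty vector, either untagged paralog, or the fusion.
3. Compare protein levels by immunoblot, since unequal doses can imitate tag interference.
4. Measure contraction against both undepleted and unrescued cells.

Recovery with untagged α-actinin-1 shows substitution at that dose. A specific role for α-actinin-4 is supported when it rescues its own loss but well-expressed, self-rescuing, untagged α-actinin-1 cannot. Other readouts and the reverse substitution need their own tests.

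Tagged and untagged proteins often agree. How frequently they disagree is poorly documented, so compare them directly.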